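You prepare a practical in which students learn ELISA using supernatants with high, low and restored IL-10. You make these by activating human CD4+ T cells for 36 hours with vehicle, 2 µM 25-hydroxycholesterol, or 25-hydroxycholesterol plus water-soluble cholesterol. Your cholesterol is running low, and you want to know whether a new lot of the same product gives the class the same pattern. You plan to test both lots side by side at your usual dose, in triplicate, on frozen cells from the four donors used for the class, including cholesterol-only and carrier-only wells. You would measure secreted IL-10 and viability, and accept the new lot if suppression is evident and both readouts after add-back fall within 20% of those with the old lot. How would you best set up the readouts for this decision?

What the students need from these supernatants is a high, a low and a restored concentration of IL-10, so the measurement that matters is the one they will make themselves. Intracellular staining or messenger RNA would tell me more about the cells, but neither would tell me better what will appear on the class plate.

Could the two lots seem to match when the new one is actually poor? That could happen if the oxysterol failed to suppress IL-10, leaving nothing to restore, but I require evident suppression before accepting anything. It could also happen if both rescued samples saturated the ELISA, since different concentrations would then give similar absorbances. The standard curve will expose that, and ordinary dilution deals with it.

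Water-soluble cholesterol is delivered in cyclodextrin, which can itself alter membrane cholesterol and harm cells. My carrier-only and cholesterol-only wells, together with viability, should reveal a lot that is toxic or raises IL-10 by itself. Donor variation and freezing could matter more than the lot does, but I am comparing side by side in the very cells the class uses. Triplicates should be adequate to detect a difference large enough to spoil the lesson.

Secreted IL-10 does mix the number of living cells with the output of each, and 25-hydroxycholesterol can affect both. That would matter if I were claiming a mechanism for the rescue. Here the students receive only liquid, and dividing by cell number could even hide a difference that they would see in their wells. Viability is more useful to me as a separate figure.

I will therefore keep the test as planned, measuring IL-10 concentration at 36 hours with the class ELISA and viability from the same wells by my usual method. Each donor's samples will share a plate, at a dilution within the standard curve. If suppression is evident and both readouts fall within 20% of the old lot, I will switch, with good confidence that the practical will behave as before.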